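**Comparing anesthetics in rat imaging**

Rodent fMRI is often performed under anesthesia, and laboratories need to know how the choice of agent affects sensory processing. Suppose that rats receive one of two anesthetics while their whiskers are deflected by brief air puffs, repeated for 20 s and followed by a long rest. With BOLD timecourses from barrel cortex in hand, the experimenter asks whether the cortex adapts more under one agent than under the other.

The decline during stimulation cannot settle this. Any undershoot following a puff subtracts from later responses, so an agent that deepens it lowers the plateau without changing adaptation.

For each rat, measure the initial peak, the plateau and the dip after stimulation. Choose windows from the pooled curve, because rodent responses are faster than human ones. Compare plateaus between animals with similar dips, and fit `plateau ~ agent + peak + dip`. A gap remaining at comparable peaks and dips supports altered adaptation. A vanishing gap leaves the question open, since one drug could affect both processes.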